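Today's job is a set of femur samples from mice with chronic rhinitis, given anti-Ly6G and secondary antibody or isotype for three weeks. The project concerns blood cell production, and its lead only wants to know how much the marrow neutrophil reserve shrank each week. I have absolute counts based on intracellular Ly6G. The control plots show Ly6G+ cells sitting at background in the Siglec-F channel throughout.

These cells come from marrow, and the controls show essentially no Siglec-F+ neutrophils. With nasal tissue I would count positive and negative subsets separately, since prolonged dosing may deplete them unequally, although findings are limited and mixed enough that I would need to check locally. Here, splitting would add nothing. I will use totals as usual, calculating 100 × (1 − mean treated count / mean control count) for each week, with a confidence interval. That answers the question about the reserve, and I will label the result as applying to marrow only.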